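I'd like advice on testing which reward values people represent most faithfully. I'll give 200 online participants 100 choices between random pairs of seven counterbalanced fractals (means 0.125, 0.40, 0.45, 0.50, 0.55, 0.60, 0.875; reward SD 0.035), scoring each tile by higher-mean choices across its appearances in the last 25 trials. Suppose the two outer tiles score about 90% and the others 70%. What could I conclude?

Let's sit in the participant's chair during those last 25 trials. Two tiles appear, and all we need to know is which is better. If one is the 0.875 tile, its rival is at least 0.275 away, so a hazy memory will do. The same holds for 0.125, which we can reject knowing only that it was bad. But when the 0.50 tile appears, four of its six possible rivals are within 0.10. We face much harder questions about the middle tiles, however well we remember them.

Is that enough to produce a 20-point gap? Let's give every tile exactly the same internal noise, an SD of about 0.21, so that the difference between two tiles has an SD of 0.30. We then choose correctly about 57% of the time at a gap of 0.05, 63% at 0.10, 82% at 0.275 and 89% at 0.375. Averaging over opponents, each outer tile scores about 90%, the 0.50 tile about 70%, and the other middle tiles about 71–73%. We have reproduced essentially the whole result with no difference in fidelity.

We might also wonder whether the rewards themselves blur the middle tiles, since their SD of 0.035 is close to the 0.05 spacing. By trial 75, though, we have typically sampled each about ten times, so the averages we have seen are good to roughly 0.01. That is minor beside the spacing effect.

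So we can conclude that people learned the broad ordering and do better on widely separated pairs, but these scores give no evidence that extreme values are represented more faithfully. To test that, we should fit choices against value difference and ask whether tile-specific noise predicts held-out choices better than one shared noise term. Better still, we should redesign with equally close neighbours at the extremes and in the middle, give comparable exposure through forced sampling, and compare accuracy at matched gaps.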